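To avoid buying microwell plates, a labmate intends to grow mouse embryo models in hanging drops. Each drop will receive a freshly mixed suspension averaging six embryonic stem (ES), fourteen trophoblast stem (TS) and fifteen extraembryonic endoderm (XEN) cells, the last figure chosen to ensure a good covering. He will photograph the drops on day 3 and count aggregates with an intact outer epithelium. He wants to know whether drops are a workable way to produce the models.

Reduce XEN to four or five cells per drop, keeping the planned ES and TS numbers. In microwells, around ten XEN per structure can be enough to encase ES and leave TS with nothing to join. He should anticipate that risk in drops too, although the numbers aren't established for them. At fifteen, he might blame the drops for a seeding problem, or mistake coated balls of ES for successes.

Photographs of the surface won't resolve this. He needs samples from days 1 and 3 stained for Oct4, Tfap2c and Gata4, marking ES, TS and XEN respectively. The goal is a single ES compartment in contact with a single TS compartment, both covered by one XEN layer.

Since different labs obtain different outcomes, he should also set up matched five-XEN and ten-XEN drops on three occasions, assessing about 100 aggregates per dose at each time point for exclusion, coverage and form. He should judge the drop method at five, switching to ten only if it dependably makes more correct models and excludes TS no more often.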